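In practical experience, endosomes frozen at −80 °C yield supported planar membranes that dock (bind) virus particles normally but no longer support fusion. The membranes also look malformed rather than smooth. Freezing aliquots for later fusion assays can therefore waste a whole preparation, and a docking test will miss the damage. Binding without fusion can be mistaken for inhibition or inactive virus.

The cause is unknown. One untested explanation is that thawed vesicles fail to spread into a proper bilayer. Another is that freezing damages lipids or proteins needed for fusion. Normal docking does not show that these molecules are intact, and the advice is the same either way.

1. Store endosomes at 4 °C, and tell whoever prepares them not to freeze them.
2. Make membranes from this stock for up to two weeks, allowing for a loss of about 25% of fusion activity. Plan new isolations for longer projects.
3. In every session, inspect the membranes and measure the fraction of docked particles that fuse in an untreated or vehicle control. Never accept a membrane on docking alone.
4. Compare treatments with controls from the same day and preparation, so that storage loss does not look like inhibition. Do not use 25% as a correction factor.

If you need frozen stocks, test your freezing method first. Split one isolation, freezing a small portion overnight and refrigerating the rest. Make three membranes from each on the same day, and compare appearance and fusion using one batch of non-replicating particles. If only the frozen portion fuses poorly, reject that method, whatever the mechanism. If both look smooth and fuse equally, well above a neutral-pH control, confirm against fresh endosomes at your intended storage time before relying on frozen aliquots. If neither fuses, troubleshoot and repeat.

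The effect is known for HEK293T endosomes and Lassa pseudovirions, with fusion read as outer-leaflet lipid mixing. For other cells, other viruses, full fusion or already formed membranes, do not assume that freezing is safe or that the two-week window holds. Nor should you assume that a cryoprotectant will prevent the damage.

Freezing at −80 °C remains right for test particle stocks and for endosome fractions already denatured in sample buffer for immunoblots. When the endosomes must become membranes for a fusion assay, keep them at 4 °C and use them within two weeks.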